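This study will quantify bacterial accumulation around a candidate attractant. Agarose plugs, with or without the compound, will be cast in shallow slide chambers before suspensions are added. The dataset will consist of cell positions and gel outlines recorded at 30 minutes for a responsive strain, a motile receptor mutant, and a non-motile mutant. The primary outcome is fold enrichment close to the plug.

Enrichment will be calculated against swimming controls only: the receptor mutant with compound and the responsive strain without it. Profiles will be binned at 10 µm from the gel outline and plateau-normalized before division. Non-motile cells are expected to show a near-empty zone before leveling off, probably because they cross liquid left undisplaced by loading too slowly. Using them as the denominator would inflate the outcome. Because evidence for this zone is limited, we will check whether it appears immediately around compound-free plugs and whether swimmers enter it.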